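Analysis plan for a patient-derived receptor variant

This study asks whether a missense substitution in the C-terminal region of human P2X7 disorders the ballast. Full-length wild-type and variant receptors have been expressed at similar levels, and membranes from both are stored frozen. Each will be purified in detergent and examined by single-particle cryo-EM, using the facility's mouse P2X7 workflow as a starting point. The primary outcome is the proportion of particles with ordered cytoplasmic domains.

Both receptors will be solubilized in 40 mM DDM with 17 mM cholesteryl hemisuccinate (CHS), replacing the 8 mM used for mouse. The lower amount can leave even wild-type human P2X7 without clear cytoplasmic density while sparing the extracellular and transmembrane regions. That artifact would directly alter our primary outcome and could imitate or conceal an effect of the substitution.

One fully sonicated stock will supply both extractions, providing 1.02 g DDM and 517 mg CHS Tris salt per 50 mL of final volume. Chromatography buffers will remain unchanged, and gels will verify that neither protein is cleaved.

Pilot datasets will undergo identical 3D classification. Among classes with well-resolved extracellular and transmembrane domains, we will divide the number of particles showing cytoplasmic density by the total.

Wild type will be assessed first, because the minimum and optimal CHS concentrations are unknown. If many intact wild-type particles appear incomplete, we will revisit CHS before interpreting the variant. Only a reproducible difference under matched extraction will be attributed to the substitution.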